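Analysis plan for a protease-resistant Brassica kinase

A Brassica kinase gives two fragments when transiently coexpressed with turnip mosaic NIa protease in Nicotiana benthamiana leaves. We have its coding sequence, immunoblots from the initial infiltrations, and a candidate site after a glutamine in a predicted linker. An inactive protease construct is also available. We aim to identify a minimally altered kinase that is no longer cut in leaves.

The main design decision is whether replacing the P1 glutamine with alanine will suffice. If P5 is valine, that alanine may become the P1′ residue of a new cut one position upstream. We will therefore examine the mutant sequence before cloning.

We will list residues P8 through P3′, where the cut falls between P1 and P1′, and renumber them for cuts displaced by one or two residues in either direction. A register will be flagged if it has valine at P4 and alanine, serine, glycine or threonine at P1′. Glutamine at P1 will not be required. Asparagine at P6 or a basic P2 will strengthen a flag.

If the upstream register is flagged, our lead candidate will carry alanine at both the original P2 and P1, so that the residue preceding the proposed new cut is also replaced. We will rescan that design. If no register is flagged, the single mutant will lead.

Wild type and both mutants will be built in the same isoform, with different tags at the two ends. Each will be coexpressed with active and inactive protease in the same experiment. We will probe both tags, since one product may be unstable, and run separately expressed fragments as markers.

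A mutant will count as resistant only when neither tag reveals protease-dependent fragments and wild type is cut alongside it. A stronger full-length band accompanied by fragments will count as partial cleavage. Normal-sized products will not establish the original cut position, which would require terminal sequencing or mass spectrometry.

Support for the double substitution comes from one ectopically expressed protein, and the upstream cut has not been mapped. Our blots will therefore decide between the designs, and any claim of resistance will cover only the protease tested.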